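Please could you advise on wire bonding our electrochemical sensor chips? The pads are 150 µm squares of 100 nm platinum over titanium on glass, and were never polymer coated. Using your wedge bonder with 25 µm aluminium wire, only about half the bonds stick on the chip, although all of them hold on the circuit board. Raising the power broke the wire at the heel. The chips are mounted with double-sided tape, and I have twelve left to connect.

The double-sided tape is the likeliest culprit. It lets the chip move and absorbs the ultrasonic energy, so extra power only damages the heel. Remount one chip on a thin layer of rigid epoxy, cure it fully and clamp the board firmly. Cyanoacrylate is quicker, but its vapour can foul your electrodes.

Return to the power that works on the board, then adjust force and time in small steps, aiming for a bond about 1.5 times the wire width. Around 25 to 30 gf and 30 to 50 ms is a reasonable start. Pull a few test wires, looking for at least 3 gf, before remounting the other eleven.

If bonds still lift and leave intact platinum, suspect residue, including resist from metal patterning. Clean unmounted chips with acetone and isopropanol, then brief oxygen or argon plasma, protecting any sensing layers. If platinum comes away with the wire, the metal adhesion is poor, so reduce the power. Always retry on fresh metal, as your pads have room for two or three attempts.

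Thin platinum is less forgiving than gold, so if it still won't take, attach the wires with tiny dots of silver epoxy. Check continuity, then encapsulate the joints completely, since exposed silver or aluminium will give signals of its own in electrolyte.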